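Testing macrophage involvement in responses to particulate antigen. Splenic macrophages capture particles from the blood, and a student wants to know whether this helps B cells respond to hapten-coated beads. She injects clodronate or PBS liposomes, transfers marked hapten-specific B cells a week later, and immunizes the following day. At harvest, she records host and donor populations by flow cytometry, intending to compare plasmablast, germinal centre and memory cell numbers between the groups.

A count of responding cells arises from two quantities: how many B cells the spleen holds, and what proportion of them are responders. Although clodronate is given to remove macrophages, it can also greatly diminish the first quantity, and waiting for dendritic cells to return does not ensure its recovery. Should the pool and its donor cells both halve, every responding population will halve with no defect in priming. The remedy is to measure each response against its own spleen's B cells and present the general loss as a separate finding.

Begin by using counting beads to obtain lymphocyte and B cell totals, and graph them by treatment. Draw the B cell gate widely enough to capture plasmablasts, which express CD138 but less CD19.

Where the pool has contracted, calculate the following for every subset in every animal:

Normalized response = 100 × donor subset events ÷ total B cell events.

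Restrict the denominator to host B cells when donors make up a sizeable part of it.

Next, establish whether the correction suits your system. It rests on sparse evidence from a narrow setting, and other laboratories' findings are mixed. Cells transferred after depletion, as here, might escape the loss. Examine unimmunized recipients given each liposome preparation. If donor frequencies are alike, proceed. If donor numbers are alike despite fewer host cells, normalization would overstate the treated response, so retain counts. If both measures differ, divide each responding count by the mean unimmunized donor count for that treatment.

Finally, express each subset as a percentage of all donor cells. Analyse the log-transformed normalized responses with experiment as a blocking factor, and show one point per animal next to the totals and donor composition.

A population that merely keeps pace with the shrinking pool offers no evidence of a specific need for macrophages. One that declines after normalization and also loses ground among donor cells supports a selective effect. Absolute numbers still serve when cellularity is stable or overall output matters.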